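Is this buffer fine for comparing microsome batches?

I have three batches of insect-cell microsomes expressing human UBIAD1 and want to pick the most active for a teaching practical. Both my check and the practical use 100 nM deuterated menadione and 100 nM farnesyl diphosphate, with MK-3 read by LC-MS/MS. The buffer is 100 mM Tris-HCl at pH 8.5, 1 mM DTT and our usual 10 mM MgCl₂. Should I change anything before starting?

Your buffer is suitable, so go ahead. The customary magnesium supplement causes trouble in these microsomes when the donor is geranylgeranyl diphosphate. That reaction makes the most MK-4 with no added MgCl₂, so supplementing it lowers the signal and distorts comparisons between donors.

You are using only farnesyl diphosphate. Like the geranyl diphosphate reaction, yours is stimulated by added magnesium up to 30 mM, which makes 10 mM a reasonable choice for ranking batches.

Incubate 5 µg of protein from each batch in 1 mL for three hours at 37 °C. Stop with ethanol, add internal standard, extract with hexane and quantify the labelled MK-3. Run replicates alongside mock-infected and DTT-free controls, both of which should give little product. Then choose the batch with the highest background-corrected rate per microgram, and record the MgCl₂ concentration beside it.

Findings on this enzyme vary between labs, and a tube without MgCl₂ will let you confirm the benefit. Revisit magnesium if you change donor, and both magnesium and pH if you change the type of preparation.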